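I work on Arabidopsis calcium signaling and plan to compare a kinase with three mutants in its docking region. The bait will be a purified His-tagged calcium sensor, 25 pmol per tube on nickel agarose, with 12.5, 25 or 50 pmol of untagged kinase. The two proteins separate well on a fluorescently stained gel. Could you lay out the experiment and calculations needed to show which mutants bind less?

Plan to compare kinase recovered from a fixed input of sensor. The tempting alternative, dividing each kinase band by its sensor band, works only if kinase leaves sensor recovery unchanged.

For the bacterial pair His-YfdR and DnaA on cobalt beads, that condition fails. Wild-type DnaA increases bait recovery and the weak binder F46A does not, so the division erases part of their difference. Whether this carries over to your plant proteins on nickel is an open question, which step 3 addresses.

1. Dispense 25 pmol of sensor per tube from one mix. Keep resin volume, calcium, imidazole and wash timing identical, and test all four kinases at your three doses.

2. Prepare a tube without sensor for every kinase and dose. Mutants can differ in how much they stick to resin, so each needs its own blank.

3. Run sensor alone beside the tubes containing sensor and 50 pmol of each kinase. Use your normal washes, and keep this control even if you change resin or wash more gently.

4. Load dilution series of both purified proteins on every gel. Convert bands to picomoles, staying within the stain's linear range.

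5. Calculate net kinase as the amount recovered with sensor minus the amount in its matching blank.

6. Perform three independent pull-downs. Compare each mutant's net recovery with wild type at the same dose, and graph recovered sensor separately. Describe these as differences in recovery, since they are not affinity constants.

7. For a mutant central to your conclusions, confirm the direction of the defect with another capture method, such as holding biotinylated kinase on streptavidin beads.

Finally, inspect the sensor graph. If recovery clearly matches sensor alone across your conditions, dividing by it is reasonable. If it shifts, or is too noisy to judge, use net kinase as your result.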